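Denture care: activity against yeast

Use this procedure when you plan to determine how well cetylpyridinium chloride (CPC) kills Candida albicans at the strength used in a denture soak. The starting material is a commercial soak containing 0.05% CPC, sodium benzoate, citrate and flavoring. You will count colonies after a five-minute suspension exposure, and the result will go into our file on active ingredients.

The soak alone cannot supply this figure, because other ingredients can hold an active back. Benzoate does this to CPC against SARS-CoV-2 in vitro. The effect is unproven for yeast and five-minute exposures, so start with the following design, which checks for it.

1. Make 0.05% CPC in water. This is the essential sample, since it measures the active at product strength with no excipients present.

2. Make separate 0.05% CPC solutions containing benzoate, citrate or flavoring, each at its level in the soak. Ask the supplier for the amounts. Give benzoate priority, and use one additive per tube so that any loss can be traced.

3. Include the complete soak and a control without antiseptic. These show the product's performance and the number of yeast surviving handling.

4. Bring the prepared solutions to the soak's pH, and use one inoculum, soil load and temperature throughout. Otherwise a change in conditions could pass for an ingredient effect.

5. Stop every exposure at five minutes with a validated neutralizer, then dilute and plate. CPC that remains active on the plate would exaggerate killing.

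6. Subtract the log10 survivor count from the log10 control count. Repeat with independent cultures so that you can distinguish a real loss from scatter.

7. Compare each mixture with plain CPC. A consistently smaller reduction marks that additive as a suppressor. If both give empty plates, repeat with a shorter exposure, because the detection limit can conceal a modest difference.

8. File the five-minute result from step 1 as CPC's activity against this yeast. Put the soak's result under its product name, with a note of any suppressor identified.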